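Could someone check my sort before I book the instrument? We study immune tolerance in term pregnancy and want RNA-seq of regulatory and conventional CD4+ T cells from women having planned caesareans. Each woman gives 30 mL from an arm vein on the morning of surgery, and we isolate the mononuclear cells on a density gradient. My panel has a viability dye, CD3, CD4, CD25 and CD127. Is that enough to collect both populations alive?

A hasty answer would see "pregnancy" and wrongly replace a sound panel. The trouble arises in decidua, where some Tregs express CD127. There, Tregs are better sorted as CD25-high CD26-low, and conventional cells as CD25-low/intermediate, keeping PD-1-high cells because they are probably effectors. Labs report mixed results with that approach, so check it against FOXP3 and Helios staining if you ever add tissue.

Your cells come from an arm vein, so go ahead as usual. Collect CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.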